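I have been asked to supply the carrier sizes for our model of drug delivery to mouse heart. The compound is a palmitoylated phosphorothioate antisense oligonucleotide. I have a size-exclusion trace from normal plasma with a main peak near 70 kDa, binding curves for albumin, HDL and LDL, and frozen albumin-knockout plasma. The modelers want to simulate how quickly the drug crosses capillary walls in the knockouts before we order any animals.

The backbone is phosphorothioate, which means this molecule binds proteins even without its lipid, and my binding curves cover only the usual fatty acid carriers. If I delete albumin from that list, lipoproteins win by default. I could then give the modelers a carrier several times too large and distort every crossing rate that depends on it.

My most important job is to complete the list. Histidine-rich glycoprotein (HRG) is close to albumin in size and binds such oligonucleotides with low-nanomolar affinity, with or without palmitate. Even my existing 70 kDa peak cannot be credited to albumin on position alone.

I will proceed in this order.

1. I will measure Kd for the conjugate and its lipid-free parent against albumin, HRG, transferrin, HDL and LDL, using fluorescence polarization with 2 nM probe.
2. I will calculate w = C/Kd for each carrier, where C is the molar concentration of binding sites. At trace drug levels, its share is about w/(1 + Σw).
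3. I will drop albumin, enter measured knockout concentrations, since many other proteins roughly double, and add the shares within each elution window. Micromolar HRG could carry a weight in the hundreds, against tens for each lipoprotein.
4. I will run both whole plasmas alongside free probe and unconjugated controls, and titrate each to compare overall affinity. Complexes that dissociate quickly may be lost on the column.
5. I will deplete HRG and add it back to see whether the signal follows it.

My provisional input is therefore 60–80 kDa for both genotypes. The evidence for that is thin and HRG is unconfirmed, so I will wait for the plasma runs before signing off. I must also check whether the planned dose could saturate a scarce carrier, and tell the modelers that transport involving caveolin-1, and possibly FcRn, may matter alongside size.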